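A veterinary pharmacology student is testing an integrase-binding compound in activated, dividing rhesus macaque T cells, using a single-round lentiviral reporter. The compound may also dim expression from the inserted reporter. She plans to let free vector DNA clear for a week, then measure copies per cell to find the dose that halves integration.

**What could waiting distort?**
Expressing cells may be outgrown while silent proviruses persist. Controls would then lose more copies than treated cultures, flattening or reversing her curve.

**What should she measure instead?**
She should fit day 3 integrated copies relative to vehicle, using nested Alu-LTR qPCR validated for macaques and normalized to a single-copy gene.

**How can she tell whether this selection occurs?**
Evidence is thin, and macaques may differ. She should repeat the assay on day 7 and divide by each culture's day 3 value. Ratios rising with dose suggest selection.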